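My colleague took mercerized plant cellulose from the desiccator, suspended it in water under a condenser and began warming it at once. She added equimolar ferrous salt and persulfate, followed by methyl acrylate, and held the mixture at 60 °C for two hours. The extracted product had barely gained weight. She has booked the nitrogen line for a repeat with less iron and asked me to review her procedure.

Give the fiber 24 hours in water before adding any reagent, stirring 0.5 g slowly in 100 mL at room temperature. Drying probably closes the pores that mercerization opened, and reswelling can make the difference between a few percent grafting and 80% or more.

Neither of her proposed changes addresses this. Air appears acceptable for this initiator under a condenser, and cutting the iron to spare radicals can lower the yield.

She should leave the fiber in its soaking water, warm it to 40 °C and stir with the equimolar salts for 10–15 minutes. Working in a hood, she should slowly add distilled monomer to 0.24 mol/L and heat as before. After washing, 72 hours of Soxhlet extraction with acetone, and drying, she can express the mass gain as a percentage of the starting dry mass.

The evidence for soaking is narrow, so I would run duplicates with and without it. If both pairs graft poorly, temperature, persulfate dose and reaction time deserve attention before the nitrogen line does.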